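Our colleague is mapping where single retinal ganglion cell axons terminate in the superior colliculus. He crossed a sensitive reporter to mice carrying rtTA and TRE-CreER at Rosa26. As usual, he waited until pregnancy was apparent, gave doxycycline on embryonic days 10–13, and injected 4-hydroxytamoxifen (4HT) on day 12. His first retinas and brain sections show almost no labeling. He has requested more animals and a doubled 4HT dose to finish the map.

The request should change the doxycycline date instead. Left inactive beyond about day 5, this Tet promoter can stop responding, probably through epigenetic silencing, and doubling 4HT cannot activate CreER that was never produced. He should count from the plug and begin doxycycline on days 2–4, piloting 1 mg/mL in water through day 13. The injection can stay on day 12, with its dose titrated and doxycycline-only controls included. Support for this window is narrow, so he should confirm sparse retinal labeling before sectioning more brains.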